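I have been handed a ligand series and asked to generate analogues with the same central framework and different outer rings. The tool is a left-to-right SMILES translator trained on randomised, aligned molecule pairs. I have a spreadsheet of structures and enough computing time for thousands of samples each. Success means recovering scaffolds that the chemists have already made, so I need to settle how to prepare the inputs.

Ordinarily I would canonicalise everything, but that often puts a substituent first, and such models seem to copy the opening and edit what follows. My framework should therefore lead. I will shuffle atom numbering, write non-canonical SMILES, and keep one per ligand whose output order starts with the framework and completes it soonest. Just starting on one of its atoms is insufficient. The gain could be severalfold, but evidence is slim, so I will first compare core retention and scaffold recall against canonical inputs on a few ligands.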